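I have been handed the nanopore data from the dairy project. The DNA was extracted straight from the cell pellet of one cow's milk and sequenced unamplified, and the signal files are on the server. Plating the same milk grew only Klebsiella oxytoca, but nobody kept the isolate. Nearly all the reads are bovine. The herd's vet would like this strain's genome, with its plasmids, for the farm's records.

My instinct is to subtract the cow and assemble what is left. But cattle have abundant satellite DNA, and whatever the reference misses will land in my leftovers. I could end up sending the vet bovine repeats labelled as plasmids.

What would positively identify a Klebsiella read? Like its relative E. coli, it has Dam, and the cow does not. The DNA was never amplified, so the methylated adenines are still there, and I can call them without a bacterial reference.

I will basecall for 6-methyladenine, keep the modification tags and remove bovine alignments. At each remaining read's Dam sites, I will count probabilities above 0.8 as positive and below 0.2 as negative. Reads need three such calls, at least half positive. That rule is tentative, so I will tune it until hardly any bovine reads pass. Only then will I estimate depth and assemble.

A second Dam-positive species would pass too, although the plating is reassuring. I am extrapolating from limited E. coli evidence, so I will confirm the dam gene, compare with unfiltered and size-matched random assemblies, and check the rejects for small plasmids.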